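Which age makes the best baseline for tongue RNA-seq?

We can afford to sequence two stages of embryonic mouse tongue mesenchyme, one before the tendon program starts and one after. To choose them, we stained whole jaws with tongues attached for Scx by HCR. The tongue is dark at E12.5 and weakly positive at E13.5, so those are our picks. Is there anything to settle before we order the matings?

Your baseline may already express Scx, which would make you miss the start of the program. Faint facial transcripts can go unseen in fixed whole tissue, even with concentrated probe and convincing staining nearby.

First run HCR on serial cryosections from heads frozen without fixation, fixing them on the slide. Cover the entire tongue at E12.5 and progressively younger ages. Your baseline is the latest age at which several embryos show no signal beyond adjacent no-probe controls.

Whether tongue suffers this detection lag is uncertain, and those slides will tell you before you pay for libraries.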